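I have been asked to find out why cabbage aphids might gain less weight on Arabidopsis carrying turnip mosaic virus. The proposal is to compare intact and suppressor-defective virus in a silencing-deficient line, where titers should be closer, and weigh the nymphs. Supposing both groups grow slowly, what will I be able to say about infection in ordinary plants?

Equally light aphids can have fed very differently. With Myzus persicae US1L and cucumber mosaic virus Fny, intact and suppressor-deleted virus both slow growth on dcl2/4 plants, but only the deletion preserves normal feeding deterrence. My organisms differ, so I take that as a reason to check.

I need mocks and both viruses in both hosts at once, with titers confirmed. Alongside weights, I will record phloem feeding electrically and measure recovery on healthy wild-type plants, relative to each genotype's mocks. I will judge every mechanism against intact virus in the ordinary host.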